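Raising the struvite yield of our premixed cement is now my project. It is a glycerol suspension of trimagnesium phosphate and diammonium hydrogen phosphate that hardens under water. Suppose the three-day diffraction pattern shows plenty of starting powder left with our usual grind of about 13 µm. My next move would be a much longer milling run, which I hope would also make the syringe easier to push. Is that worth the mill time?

It would set me back on both counts. At a few micrometres, just as much powder remains, struvite almost vanishes in favour of dittmarite, and the plunger needs over twice the force. I strongly suspect dittmarite forms for want of water.

Replacing only a quarter with fines cuts fresh force to about a third, though it costs some struvite and the benefit is gone within about a month. Drying the ingredients would be my first shot at preserving it. Since yield is my job, I am staying at 13 µm.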